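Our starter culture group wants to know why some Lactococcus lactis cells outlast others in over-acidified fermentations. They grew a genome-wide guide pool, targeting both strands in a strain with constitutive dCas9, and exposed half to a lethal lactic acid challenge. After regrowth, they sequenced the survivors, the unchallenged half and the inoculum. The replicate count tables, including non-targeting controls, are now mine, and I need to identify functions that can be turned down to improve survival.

I should analyze the template-strand guides separately, as mild knockdowns, and look at translation genes together. The usual filter retains only coding-strand guides, but those repress ribosomal genes so hard that their carriers probably vanished before the acid arrived. Weaker guides can persist while still slowing these dosage-sensitive functions.

I will calculate log2(acid/unchallenged) from frequencies. Wherever two or more coding-strand guides have reproducible unchallenged counts, they will supply the gene score. Essential genes that have lost them will get a flagged template-strand score. In either case, I will subtract the non-targeting mean from the gene mean and divide by the non-targeting standard deviation. Weak guides must stay out of that null.

Next I will plot the weak guides by function, so that thousands of inactive ones cannot bury a ribosomal shift. My prediction is upward, but the direct evidence comes from antibiotics in one other species. I will check for a modest cost in log2(unchallenged/inoculum), then measure acid survival by plating mild inducible knockdowns, since slow growers can look enriched without surviving better.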